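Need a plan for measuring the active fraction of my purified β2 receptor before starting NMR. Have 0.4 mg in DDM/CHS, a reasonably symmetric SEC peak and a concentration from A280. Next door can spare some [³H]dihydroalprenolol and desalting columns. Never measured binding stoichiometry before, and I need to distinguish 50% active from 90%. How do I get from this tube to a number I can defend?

Measure specific binding at saturating [³H]DHA and divide moles bound by moles of receptor added. A few micrograms will cover it, and 50% versus 90% is resolvable with these controls.

1. Check the protein concentration. Use your full construct's extinction coefficient, blank against SEC buffer and cross-check by amino acid analysis or, less accurately, BCA.

2. Incubate 5 nM receptor with 50 nM DHA in 100 µL for an hour at room temperature, in triplicate. Dilute in DDM/CHS buffer with 0.1% BSA to limit adsorption. Include 10 µM alprenolol controls and blanks without receptor.

3. Chill and separate on cold columns equilibrated in the same buffer. Collect fractions the first time to confirm that bound and free ligand separate.

4. Convert specific counts to dpm, then to moles using the decay-corrected specific activity. At 100 Ci/mmol, your 0.5 pmol would give 111,000 dpm if fully active, so you are distinguishing about 56,000 from 100,000.

5. Confirm that doubling DHA or incubation time adds no specific binding, and that halving receptor halves it. Estimate recovery by passing the bound peak through a second column, since losses masquerade as inactive protein.

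Repeat with fresh dilutions on three days and report the recovery-corrected mean, including uncertainty in protein concentration. If it's near 50%, alprenolol-Sepharose can enrich the active receptor. Also test an aliquot held at your NMR temperature for the planned acquisition time.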